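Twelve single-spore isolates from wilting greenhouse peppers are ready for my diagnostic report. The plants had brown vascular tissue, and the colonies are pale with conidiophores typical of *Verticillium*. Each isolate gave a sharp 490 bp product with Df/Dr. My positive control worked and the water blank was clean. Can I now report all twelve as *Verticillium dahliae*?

A band forms whenever both primers bind well enough to copy the DNA between them, and Df/Dr can do this in several fungi. One is *Gibellulopsis nigrescens*, a lookalike that also occurs on pepper. *V. isaacii* and *V. longisporum* A1/D1 can amplify too. Neither of your controls tests specificity, so for now write "presumptive *V. dahliae*; *G. nigrescens* not excluded".

To finish the identification, obtain clean ITS1/ITS4 sequences from all twelve. Align them with authenticated sequences of *G. nigrescens* and the ten *Verticillium* species, trim the ends to match, and make a bootstrapped tree with *Gibellulopsis* as the root. Use that placement even if the gel or best database match disagrees.

Because one *V. longisporum* lineage has *V. dahliae*-type ITS, also test for its 310 bp A1f/A1r product. Report *V. dahliae* when an isolate clusters with that species and lacks this product while the A1 control amplifies.

Look at older plates as well. Microsclerotia argue against *G. nigrescens*, which makes only chlamydospores, but their absence settles nothing.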